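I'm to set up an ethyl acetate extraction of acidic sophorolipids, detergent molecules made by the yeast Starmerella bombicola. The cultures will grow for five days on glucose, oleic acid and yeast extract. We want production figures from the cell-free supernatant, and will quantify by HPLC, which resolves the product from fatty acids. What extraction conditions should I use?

Leftover oleic acid would inflate a weighed extract, but our HPLC separates it out.

What concerns me is reporting a total from one portion. Any separation can send some target into the waste, as when the smallest marine bacteria pass through a collecting filter and vanish from the survey.

My waste will include anything between the two liquids. In rhamnolipid extractions, that interphase probably traps product in protein, and over 98% can leave the water with far less reaching the solvent. Yeast extract supplies peptides, so I suspect my figures could come out low too.

Rhamnolipids in minimal medium do best near pH 3, with losses on either side, but I can't assume that optimum. I'll try pH 2, 3, 4 and 5 in triplicate, and switch to leaner medium if the layer persists. I'll choose by the cleanest boundary and by recovery in the solvent itself: its concentration times its measured volume, divided by the starting mass.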